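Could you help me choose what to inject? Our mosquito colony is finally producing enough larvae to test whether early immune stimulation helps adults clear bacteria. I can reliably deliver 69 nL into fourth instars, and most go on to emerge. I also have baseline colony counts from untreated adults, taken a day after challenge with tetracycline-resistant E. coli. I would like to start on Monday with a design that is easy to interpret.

The customary choice is heat-killed bacteria, which prevent carryover but can also erase the protection you want to measure. It seems that something must remain through metamorphosis.

Build your experiment around fresh, living, tetracycline-sensitive E. coli, aiming for 34,000 colony-forming units per injection. Tetracycline plates will then count only your challenge strain, and you can expect loads below half of baseline. Persistence is still a hypothesis, so probe it by including undegradable 1 µm microspheres at 0.2% solids, together with killed culture, sterile medium and uninjected larvae.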